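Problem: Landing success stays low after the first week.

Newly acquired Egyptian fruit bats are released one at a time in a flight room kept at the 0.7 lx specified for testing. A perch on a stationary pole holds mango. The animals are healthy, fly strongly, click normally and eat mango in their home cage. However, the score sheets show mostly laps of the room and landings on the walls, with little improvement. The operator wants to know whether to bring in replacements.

Likely cause: The room may be too dark for learning. These highly visual bats can reach a known perch in dim light, but often fail to acquire the task there. The suspected reason is that they map their surroundings by eye and draw on that memory when light is scarce. Replacements would face the same obstacle, so change the illumination before changing animals.

Remedy:

1. Raise the light to roughly 28 lx. Secure the pole in its final position and mark the floor.
2. Allow free flight until the bats find the reward. Distribute mango they can smell but cannot reach around the room.
3. Run lit trials from a variety of release points, resting bats for three minutes after landings. A bat passes at 80% success on two consecutive days.
4. Return passing bats to 0.7 lx with everything in the same place. Continue until each meets that criterion again.
5. Admit only those bats to testing.

If progress stops after dimming: Extra lit sessions or smaller lighting steps are sensible but unvalidated. Bats with plenty of lit practice can recover quickly, while those that have only just passed may take longer.

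Check the scoring: Extra circling is normal at low light, where about 80% success is a realistic level. Credit a landing even after repeated passes, and log direct landings in their own column.

Check the pole: A displacement of 15 cm may hardly matter in the light yet make about half of dim trials fail. To probe dependence on memory deliberately, displace it on at most one trial daily, in mid-session, and watch whether flight or clicks head for the former location.

Limits: Support for this remedy is thin, so confirm it against your daily scores. It may not apply to less visual species, and it is inappropriate for studying learning without sight. Some vision may remain at 0.7 lx.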